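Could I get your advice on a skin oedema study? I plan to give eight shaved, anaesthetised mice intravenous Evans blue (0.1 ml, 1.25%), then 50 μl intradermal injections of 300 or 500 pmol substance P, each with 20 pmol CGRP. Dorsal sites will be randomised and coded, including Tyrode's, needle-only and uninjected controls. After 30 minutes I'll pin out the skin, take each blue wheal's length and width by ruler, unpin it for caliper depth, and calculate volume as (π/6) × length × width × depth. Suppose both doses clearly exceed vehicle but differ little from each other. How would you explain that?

If the similarity were false, the likeliest source would be the conversion of a blue patch into a volume, which the control sites cannot test at high leakage. Wheals are imperfect ellipsoids, but a shared shape error multiplies every volume by the same factor and preserves the comparison. To hide a dose effect, the higher dose would have to add substantial fluid without widening or thickening the wheal. That is unlikely when both sites contain the same agents, injection volume and tissue, and depth is measured too.

Resolution matters more. A 0.5 mm error on a 10 mm diameter is 5%, and depth is less precise, so differences of roughly 10 to 20% could be missed. A doubling should still show.

The doses, however, differ only 1.7-fold, or 0.22 log units. Both are high for mouse skin, particularly with CGRP increasing blood flow and potentiating leakage.

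The best explanation is therefore that both doses produce real oedema near the top of the dose-response curve, with any remaining increment too small to resolve. Two close doses cannot establish the plateau itself, so adding about 10, 30 and 100 pmol with the same CGRP would locate the rising portion.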